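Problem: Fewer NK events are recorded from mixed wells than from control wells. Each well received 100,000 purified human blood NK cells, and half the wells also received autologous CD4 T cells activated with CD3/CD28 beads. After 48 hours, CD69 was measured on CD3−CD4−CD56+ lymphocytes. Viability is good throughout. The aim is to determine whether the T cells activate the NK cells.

Likely cause: The missing cells may be outside your gate. In such cultures, a sizeable minority of NK cells can pick up T cell CD3, and many may turn CD4-dim. Rejecting them probably removes the cells that met T cells, understating CD69 induction.

Remedy: Repeat with NK cells stained before plating in 5 µM CFSE for 10–15 minutes at room temperature, then quenched and washed. In every well, score CD69 among all live, single, CFSE-positive cells, keeping CD3-positive and CD4-dim events. Verify that they express CD56 and that T-only wells leave this gate almost empty.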